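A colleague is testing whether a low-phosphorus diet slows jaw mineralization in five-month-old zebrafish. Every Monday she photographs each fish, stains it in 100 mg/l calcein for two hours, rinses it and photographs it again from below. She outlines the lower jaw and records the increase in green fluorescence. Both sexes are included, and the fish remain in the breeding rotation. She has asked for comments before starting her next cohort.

The outline needs to change, because it includes skin that takes up calcein. Each side of the jaw carries a disc and a row of breeding tubercles, whose dead, keratinized caps admit the dye. Shedding, particularly after spawning, removes this signal within a day, and staining returns only after 7–14 days. Her Monday values could therefore fall and rise with no change in bone. Subtracting the first photograph cannot help, since the caps take up dye in the same bath as the bone.

She should proceed as follows.

1. Mount each anesthetized fish ventral side up. Map tubercles in both sexes at every session, using reflected light, fluorescence and a side view.
2. Acquire confocal stacks from the skin into the dentary, with fixed settings, a pinhole near one Airy unit and a reflection channel to mark the surface.
3. Separate the superficial hollow cones from deeper bone in orthogonal views. Set this boundary anew in each stack, since skin thickness varies and brightness does not identify bone.
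4. Mask the epidermis before projecting. This is the step that matters most. Choose a bone region by landmarks, preferably away from tubercles, which may shade it.
5. Calculate F = (mean bone − mean background) / mean fluorescent reference. Uptake is poststaining F minus prestaining F.

For widefield photographs, she should instead exclude every area that held tubercles at any session, stained or not, plus a margin reaching to where their glow fades. Background regions belong outside that margin.

She should also log spawning and measure the tubercles separately. Bone values that follow them, drop suddenly on one side or rebound over a week or two suggest contamination.

The tubercles' share of the signal is unknown, and these corrections are inferred from anatomy. She can estimate the bias from masked and unmasked pilot values, locate the dye in endpoint cryosections and validate against micro-CT.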